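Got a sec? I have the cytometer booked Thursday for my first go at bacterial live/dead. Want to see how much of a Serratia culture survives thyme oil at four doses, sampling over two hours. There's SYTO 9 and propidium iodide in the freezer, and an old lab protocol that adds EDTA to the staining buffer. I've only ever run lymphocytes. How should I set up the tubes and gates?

Stain in filtered 0.85% saline and skip the EDTA, which can make live cells leaky. Try the controls before Thursday if you can.

1. Grow to log phase, at 37°C if your strain allows, to limit red pigment that overlaps PI.
2. Treat about 10^8 cells/mL with your four doses and vehicle alone (say 0.5% DMSO throughout). Sample at 0, 30, 60 and 120 minutes.
3. Prepare unstained, single-stained, live, killed and 50:50 controls. Kill with 70% isopropanol for 30 minutes, then wash. Include top-dose oil with dyes but no cells, since droplets mimic bacteria.
4. Wash samples immediately, dilute to 10^6/mL, and stain with 5 µM SYTO 9 and 30 µM PI for 15 minutes in the dark. Read promptly.
5. Use log scales, low flow and a side scatter threshold set against buffer, because lymphocyte settings will miss bacteria. Collect 20,000 cells.
6. Gate on scatter, then plot green (530/30) against red (above 610 nm). Draw gates from the controls, expecting dead cells to lose green as they gain red, and report intermediates separately.

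Add counting beads, since lysed cells vanish and inflate percent survival. Plate a few dilutions too, as an intact membrane doesn't guarantee growth. If live cells stain dimly, try 1 mM EDTA, provided it doesn't raise PI uptake in live or oil-treated cells.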